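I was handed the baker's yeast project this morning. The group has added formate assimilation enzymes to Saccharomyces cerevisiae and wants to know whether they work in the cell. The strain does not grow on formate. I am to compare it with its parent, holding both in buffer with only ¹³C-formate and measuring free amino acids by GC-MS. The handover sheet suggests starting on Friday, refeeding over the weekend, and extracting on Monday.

What will these cells live on until Monday? They get one NADH per formate oxidised, and assimilation costs them energy. If they starve, unlabelled carbon from their biomass will replace the labelled free amino acids, however often I refeed. I could end up calling a working pathway inactive.

I will move the main extraction to about 24 hours. Every eight hours I will measure formate before topping up, and divide the concentration lost since the last feed by time and cell density. A sharp slowdown means I extract straight away.

Both strains need replicates and unlabelled controls. I will quench in 60% methanol at around −27 °C, filter fast, and extract with hot 75% ethanol. Then I will compare their drops in corrected M+0, starting with serine and methionine fragments lacking the carboxyl carbon. Controls must match theory within 5%, and a drop must exceed their error and my replicate scatter.

I am borrowing this timing from limited Komagataella evidence, and starvation is only the likely explanation. Extra samples at 2 and 72 hours will show whether our yeast behaves similarly.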